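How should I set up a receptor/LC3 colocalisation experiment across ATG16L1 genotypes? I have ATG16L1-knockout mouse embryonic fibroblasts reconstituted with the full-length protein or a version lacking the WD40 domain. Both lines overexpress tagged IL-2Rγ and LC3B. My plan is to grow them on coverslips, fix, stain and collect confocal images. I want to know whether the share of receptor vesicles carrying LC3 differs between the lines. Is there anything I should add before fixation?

Best answer: Your plan is fine as it stands. An extra treatment is needed in a similar experiment on IL-10RB. In engineered fibroblasts, that receptor barely overlaps with LC3 after IL-10 alone, so genotypes are compared after bafilomycin A1 pretreatment. You are overexpressing IL-2Rγ, which overlaps with LC3 without the drug. Leave it out, since you would be disturbing trafficking to obtain a signal that is already available.

Here is how to proceed.

1. Plate both lines at the same density and handle them side by side, with the same medium and timing.

2. Fix and stain for the receptor tag and LC3. One option for ectopic LC3B is 100% methanol at −20°C for five minutes before antibody staining.

3. Acquire both channels with identical settings for the two lines. Choose fields without looking at the merged image, so that striking overlap does not guide your selection.

4. Identify receptor vesicles in the receptor channel, and apply one rule throughout for calling a vesicle LC3-positive.

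5. For each cell, divide the number of LC3-positive receptor vesicles by the total number of receptor vesicles. Keep that total beside the fraction, because a difference in how many vesicles the lines contain affects how you interpret a difference in overlap.

6. Shift one channel sideways by several vesicle diameters and score again within the cell outline. This estimates how much overlap arises by chance.

7. Repeat with independent cultures and summarise each repeat separately, so that one good coverslip cannot carry the conclusion.

Then compare the two lines directly, without bafilomycin, and report their LC3-positive fractions together with the vesicle counts and chance estimates.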